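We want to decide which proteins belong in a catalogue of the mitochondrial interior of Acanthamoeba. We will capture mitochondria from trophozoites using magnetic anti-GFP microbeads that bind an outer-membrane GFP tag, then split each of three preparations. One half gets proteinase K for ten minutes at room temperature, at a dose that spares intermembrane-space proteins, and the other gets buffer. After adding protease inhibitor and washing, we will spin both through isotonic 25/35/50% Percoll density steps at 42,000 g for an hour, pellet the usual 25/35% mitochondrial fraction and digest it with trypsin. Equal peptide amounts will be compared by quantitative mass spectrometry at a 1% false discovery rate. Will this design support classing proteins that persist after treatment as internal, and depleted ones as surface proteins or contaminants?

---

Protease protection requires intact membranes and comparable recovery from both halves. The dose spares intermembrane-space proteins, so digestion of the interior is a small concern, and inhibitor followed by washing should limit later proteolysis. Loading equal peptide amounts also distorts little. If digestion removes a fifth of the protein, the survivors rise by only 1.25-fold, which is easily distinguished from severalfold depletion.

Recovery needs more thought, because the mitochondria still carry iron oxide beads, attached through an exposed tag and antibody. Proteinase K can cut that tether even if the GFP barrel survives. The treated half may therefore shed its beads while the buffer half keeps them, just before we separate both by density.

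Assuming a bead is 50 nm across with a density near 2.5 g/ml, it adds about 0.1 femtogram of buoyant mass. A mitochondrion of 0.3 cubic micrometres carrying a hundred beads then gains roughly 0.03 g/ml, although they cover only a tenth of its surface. That loading is only an assumption, however, and if our captured mitochondria usually band at 25/35%, the beads evidently do not drag them through. The half whose position we do not know is the digested one. Where will it go? With steps only about 0.01 to 0.02 g/ml apart, losing either heavy or light attachments could move it.

Nothing in the protocol fixes the direction. As an empirical matter, briefly digested Acanthamoeba mitochondria stay intact but band denser, at 35/50%, and microbeads make no difference to the interface reached. Release of adhering buoyant membranes is a plausible but untested explanation. We would thus discard most of the treated organelles and scale up an unrepresentative residue, in all three replicates.

We should not classify proteins from the usual fraction alone. We should harvest each half's main band, expecting 35/50% after protease and 25/35% after buffer. Because support for the shift is limited, we should save the other interfaces until a matrix marker confirms recovery. Protected proteins can then reasonably be treated as interior candidates.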